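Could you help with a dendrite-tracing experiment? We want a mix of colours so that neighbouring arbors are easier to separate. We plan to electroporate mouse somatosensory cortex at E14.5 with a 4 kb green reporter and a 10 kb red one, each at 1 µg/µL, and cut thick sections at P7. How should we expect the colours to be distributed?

You will be driving DNAs of unequal length into tissue with one field. Anything that behaves like a gel lets the shorter molecules advance farther, so nearby cells receive the whole mixture and distant cells only part of it.

That is probably what happens in the ventricular wall. Green reaches older cells that have begun to leave, whereas red mainly enters cells at the surface, whose later-born progeny finish nearest the pia. If you treated colour as random, you could unknowingly select arbors by birthdate.

Expect superficial neurons with both colours, above a green-only fringe. You might have guessed that red, having fewer copies, would dilute out and mark only early, deep neurons, but it goes the other way. The bands overlap broadly within layers 2/3, with centres perhaps a few tens of micrometres apart. Measure depths from the pia in a pilot, since no formula gives your pair's offset.

If staggered cohorts help your tracing, keep the mismatch, using 1 µg/µL green and 2.5 µg/µL red to equalise molarity. The offset will remain. If you need both colours to sample the same neurons, match length and supercoiling, and expect mostly double-labelled cells.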